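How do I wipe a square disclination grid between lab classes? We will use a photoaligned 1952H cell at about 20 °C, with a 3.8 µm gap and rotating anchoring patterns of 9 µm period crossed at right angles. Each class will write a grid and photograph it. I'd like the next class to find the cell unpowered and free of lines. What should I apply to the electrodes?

What your next class sees is whatever the cell relaxes into after switch-off. A fixed low frequency stands the director upright, yet part of the grid can come back when you remove it, probably because some of the network's structure survives the reorientation.

Use a downward frequency sweep, which leaves fewer defects. Your crossover is 1.74 kHz at 20 °C, so keep the amplitude at 8 Vrms and run from 5 kHz to 1 kHz. Stay at 1 kHz for a hold, then turn the drive off. Budget tens of seconds for switching, and check that the range still brackets the crossover if the lamp warms the cell.

After it relaxes, examine it without polarizers as well, since crossed polarizers can make the lines hard to see. You should get a stable texture with few disclinations. The dark, winding bands under crossed polarizers aren't leftover lines.

If squares persist, verify that you passed through the crossover, then try sweeping more slowly or raising the voltage. Hand the cell over once it passes the unpowered inspection.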